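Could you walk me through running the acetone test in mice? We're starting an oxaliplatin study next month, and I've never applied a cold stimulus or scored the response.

You put a drop of acetone on the hindpaw and score the response to evaporative cooling.

1. Habituate mice in individual chambers on raised mesh for 30 to 60 minutes on two days, and again before testing. Keep the room ventilated and around 22 °C.

2. Using a needleless 1 ml syringe, form a consistent drop of roughly 20 to 50 µl. With the mouse awake and still, touch only the liquid to the middle of the sole. Squirting or poking adds a mechanical stimulus.

3. Film for 60 seconds and total the time spent licking, shaking or holding up the paw. Ignore the immediate contact flinch, which healthy mice also show.

4. Alternate paws for three trials each, at least five minutes apart. Average all six per mouse, since oxaliplatin acts bilaterally.

5. Take two baselines, then test blind alongside vehicle controls, usually given 5% glucose. After a single dose, days 1, 3 and 7 are reasonable. For repeated dosing, test weekly at a fixed interval after injection.

If responses are too brief to time, score 0 for none, 1 for a quick withdrawal, 2 for repeated flicking and 3 for flicking with licking. The dry ice cold plantar assay is better if you want a latency.

Practice beforehand with water at about 35 °C, which should provoke almost nothing.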